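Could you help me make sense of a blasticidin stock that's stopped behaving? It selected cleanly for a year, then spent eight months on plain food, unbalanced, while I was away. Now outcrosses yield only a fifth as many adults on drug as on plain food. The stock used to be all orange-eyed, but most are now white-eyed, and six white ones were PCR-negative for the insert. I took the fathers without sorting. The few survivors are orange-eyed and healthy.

Your stock has become mostly noncarriers, and the resistance still works. It probably always contained some chromosomes without the insert, which spread once selection stopped, though stray flies could do the same. The negative PCRs argue against silencing, and unsorted fathers explain the low yield.

1. Cross several orange-eyed survivors individually to a white mutant balancer stock for the insert's chromosome.
2. Intercross orange-eyed, balanced offspring within each line. Keep homozygotes if they're healthy and fertile, or otherwise maintain the balancer.
3. Confirm the insert by PCR and retest at your usual dose. Heterozygous fathers with an autosomal insert should give about half the plain food yield, all orange-eyed.

Meanwhile, use only orange-eyed fathers. Keep a backup of the rebuilt stock and check eye colour at each flip.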